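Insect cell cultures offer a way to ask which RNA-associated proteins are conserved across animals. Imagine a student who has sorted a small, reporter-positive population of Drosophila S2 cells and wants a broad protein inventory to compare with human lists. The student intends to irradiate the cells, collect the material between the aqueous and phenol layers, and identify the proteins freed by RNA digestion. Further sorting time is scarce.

The crosslinker largely determines how much protein such a sample can yield. Light at 254 nm is thought to attach only a minority of bound molecules, and the rest are lost during extraction. Abundant RNA at the interphase offers little reassurance, since each transcript needs only a few attachments to get there.

Mild formaldehyde is the better starting point for an inventory. Incubate the cells in 0.1% formaldehyde in PBS at room temperature for 10 minutes and stop the reaction with 125 mM glycine for 5 minutes. Purify the interphase through three separations, digest with RNase, and collect the proteins from the organic layer of one further separation.

In human HEK293T cells, this dose gives much higher recovery while still excluding common abundant non-binders, although few markers have been checked. Test whether that carries over to flies using spare unsorted cells. Blot equal fractions of formaldehyde, UV, uncrosslinked and undigested preparations. A known fly RNA binder should need RNase for release, and actin and histone H3 should be missing.

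Treat the inventory as RNA-associated proteins, including possible indirect partners, and use UV to establish direct contact.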